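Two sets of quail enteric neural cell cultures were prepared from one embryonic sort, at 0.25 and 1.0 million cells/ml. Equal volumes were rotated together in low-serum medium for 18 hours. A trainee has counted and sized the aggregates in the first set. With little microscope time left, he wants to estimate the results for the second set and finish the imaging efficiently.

**1. A hasty estimate of four times as many aggregates at the same size would overstate diameter and understate number. Why?**

Restricted growth does not mean fixed size. Beyond about 0.5 million cells/ml, these cells tend to form smaller aggregates, so the same number of cells makes more of them.

**2. What should he calculate instead?**

He should size a sample from the dense set, then multiply the sparse count by 4 × mean(sparse diameter³)/mean(dense diameter³). This assumes negligible division and equal packing and incorporation. Even a 10% reduction in diameter would imply about 5.5 times as many aggregates.

**3. How can he verify the estimate?**

He should start at 20× phase contrast to resolve the smallest aggregates, measure at least 50 per condition and tile whole samples for totals. Small or loose clusters need a separate tally under preset rules, or the size difference could disappear. A shortfall in number calls for checking dead and unincorporated cells. Because the trend has only one laboratory's support, he should confirm it with independent sorts.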